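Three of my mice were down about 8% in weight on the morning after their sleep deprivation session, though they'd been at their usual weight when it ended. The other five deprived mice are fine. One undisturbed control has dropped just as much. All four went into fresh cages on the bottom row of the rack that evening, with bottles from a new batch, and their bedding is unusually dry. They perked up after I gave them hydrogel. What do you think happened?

They almost certainly couldn't get water overnight, most likely because the new bottles weren't delivering. Dry bedding means little urine, hydrogel helped, and the affected control argues against sleep deprivation as the cause.

There are two possibilities to check:

1. The sippers are blocked or airlocked, or their ball valves stick. Touch each tip with the bottle in place and see whether a drop forms. If it doesn't, replace the bottle and pull the batch.

2. The bottles work, but the spouts sit out of reach or aren't seating in those cages or rack slots. Look from the side, then fit a known good bottle in the same position. If that also fails, change the lid or slot.

Give all four proven bottles now, with hydrogel and moistened chow on the floor. Tell the vet and facility staff today, and check every other cage with that batch or on that row. Weigh the mice twice daily, expecting most of the weight back within 24 to 48 hours. Any that stay hunched, keep losing weight or don't rebound by tomorrow need prompt veterinary attention and may need warmed subcutaneous saline.

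Flag all four in your records and exclude measurements taken during dehydration or recovery, including the control's. From now on, test each sipper for a drop at every cage change.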